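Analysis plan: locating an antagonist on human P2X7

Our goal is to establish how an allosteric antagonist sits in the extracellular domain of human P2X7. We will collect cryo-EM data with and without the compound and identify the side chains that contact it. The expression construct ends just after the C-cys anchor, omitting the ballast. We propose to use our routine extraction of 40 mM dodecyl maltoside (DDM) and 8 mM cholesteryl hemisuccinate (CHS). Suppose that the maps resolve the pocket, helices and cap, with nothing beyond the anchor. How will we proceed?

**Interpretation.** Absent cytoplasmic density deserves attention when the sample is full-length human P2X7. At low CHS, that protein can reconstruct with a weak cap, anchor and ballast while its other domains look normal, a behavior not shared by mouse or rat. The cause has not been settled. A new full-length preparation would start with 40 mM DDM and about 17 mM CHS, which gives maps that include the region.

Our construct, however, contains no ballast. A map that stops after the anchor stops where the protein does, and no detergent mixture can reveal residues that were never expressed. We will treat such a map as complete for this construct and use the ordinary workflow.

**Steps.**

1. We will verify the plasmid by sequencing and check on a gel that the purified protein runs at the size expected for the truncation.

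2. We will divide one preparation in two, adding antagonist to one half and the same amount of solvent to the other, and freeze both under matching conditions.

3. We will correct for motion, estimate the contrast transfer function, pick particles and remove poor ones by 2D and 3D classification. No search for a ballast-containing class is needed.

4. We will refine each dataset with threefold symmetry, then repeat without symmetry to see whether all three pockets are occupied. Resolution will be estimated from independent half maps, with local values reported for the pocket.

5. We will compare the maps at matched resolution and fit the compound into density found only in the treated sample. Contacts will be listed for side chains that are clearly resolved.

6. We will end the model at the last supported residue and state the construct boundaries in the deposition.

**Decision.** We will keep the extraction at 40 mM DDM with 8 mM CHS and go on to model the binding site.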